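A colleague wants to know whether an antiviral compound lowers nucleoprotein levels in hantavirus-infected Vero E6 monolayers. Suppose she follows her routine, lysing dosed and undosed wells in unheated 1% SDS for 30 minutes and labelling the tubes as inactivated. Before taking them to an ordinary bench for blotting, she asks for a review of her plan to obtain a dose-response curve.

The curve depends on a transfer that is not yet safe. Hantavirus-infected cells can remain infectious after this treatment, however harsh it seems, so these tubes must stay contained.

For outside blotting, she should start again with 0.5% NP-40 substitute, using 100 µl per 240,000 cells for 30 minutes at room temperature. That leaves Tula, Andes and Hantaan viruses undetectable in these cells, but her exact protocol still needs validation by culturing detergent-depleted triplicates of her most heavily infected wells, with growth controls and further passage. Pending a pass and biosafety approval, she should blot inside containment.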